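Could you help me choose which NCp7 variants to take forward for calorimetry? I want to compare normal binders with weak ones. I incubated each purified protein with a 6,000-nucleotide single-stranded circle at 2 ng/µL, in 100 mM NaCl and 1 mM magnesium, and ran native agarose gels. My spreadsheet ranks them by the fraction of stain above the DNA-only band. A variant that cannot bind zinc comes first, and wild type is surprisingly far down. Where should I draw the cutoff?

A long single-stranded circle can run faster when protein binds, because bridging its segments shrinks the coil enough to outweigh the extra mass and neutralized charge. Mature NCp7 does this on dilute DNA with magnesium. Your spreadsheet therefore misses compact wild-type complexes and rewards the zinc-binding mutant for aggregating DNA. Rebuild it before choosing anything.

Repeat at 1 ng/µL DNA in your buffer, for 30 minutes at 37 °C. Multiplying ng/µL by three gives about 3 µM nucleotides, so wild-type compaction should peak around 0.3–0.4 µM protein, or one per 8–10 nucleotides. Titrate every variant from well below to above that range.

Record faster bands as compaction, discrete slower bands as probable coating, and trailing smears or well signal as probable aggregation. Then dilute protein and DNA together. This discourages particle fusion and should reveal a fast band if smearing was hiding compaction.

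Choose representatives of each behaviour for calorimetry. Treat a variant as a candidate weak binder only after inspecting its whole titration, since an unchanged band shows only that mobility did not detectably change.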